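How can inhibiting a producer give more product? I've been reading about aminooxyacetate, used to stop an enzyme that makes hydrogen sulfide in bacteria. Some cultures release more gas instead, probably because it also disables related enzymes that consume sulfide. My takeaway is that a drug's effect sums everything it touches, so I need to know which way each affected process pushes.

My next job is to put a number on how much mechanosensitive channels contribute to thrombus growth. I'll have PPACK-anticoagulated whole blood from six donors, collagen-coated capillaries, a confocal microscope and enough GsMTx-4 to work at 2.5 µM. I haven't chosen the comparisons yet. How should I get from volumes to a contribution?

Subtracting drug from vehicle would likewise pool every action of the compound under one name. GsMTx-4 is my aminooxyacetate, and its other casualty is the ATP-gated channel P2X1, whose calcium responses fall by about 40% at this dose. The direction differs, however. The bacterial enzymes oppose the outcome, whereas P2X1 builds thrombi in whole blood, so I'd risk overstating the mechanosensitive share.

I'll therefore remove P2X1 from both sides. First I'll confirm that 1 µM NF449, its antagonist, abolishes the calcium response to 10 µM α,β-methylene ATP in washed platelets with apyrase and external calcium. Then I'll split each donation into vehicle, GsMTx-4, NF449 and both drugs, with solvent matched. My number will be 100 × (1 − both/NF449 alone), reported as the percentage sensitive to GsMTx-4 with P2X1 blocked.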